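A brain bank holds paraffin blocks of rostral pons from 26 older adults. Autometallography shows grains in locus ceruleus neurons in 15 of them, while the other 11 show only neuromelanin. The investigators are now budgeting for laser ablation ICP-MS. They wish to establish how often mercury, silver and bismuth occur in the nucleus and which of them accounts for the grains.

Budget to map all 26 donors, and expect metal, most often silver, in perhaps half or more of those without grains. Although the stain is far more sensitive, it reveals only reactive inorganic deposits, while ablation counts every chemical form. The expected yield is a rough guide from limited material, and confirming the chemical explanation would take speciation analysis.

Use adjacent 7 µm sections from the same side and a 50 µm spot to record silver-107, mercury-201, bismuth-209 and phosphorus. Check staining against positive and counterstain-only controls. Read the maps blind, with thresholds drawn from blanks and surrounding tissue, and reject edge artifacts.

Present all four pairings of results. Your own miss rate is the number of ablation-only donors divided by 11, given with a binomial interval. Retain stain-only donors as well, since they probably hold deposits too sparse to map.

A positive map merely nominates a source for the grains. Before naming silver, treat another section with potassium cyanide, observing local safety procedures, and stain it. Silver is supported if the grains vanish, and mercury or bismuth if they remain.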